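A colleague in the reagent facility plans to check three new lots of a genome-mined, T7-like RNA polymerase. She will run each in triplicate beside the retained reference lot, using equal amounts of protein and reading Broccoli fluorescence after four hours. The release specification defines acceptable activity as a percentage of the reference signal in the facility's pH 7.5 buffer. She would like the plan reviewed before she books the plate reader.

Running the new lots beside the reference in the specified buffer is the essential step, and her plan does that. An additional pH matters when mined polymerases are being ranked or discarded, since some show about two to six times more aptamer fluorescence at 6.5 than at 7.5, with most of the rise gone at 7. Here she is asking whether lots of one enzyme agree under a specification fixed at 7.5. Its peak signal has no bearing on that question. She should proceed as written and release the lots that meet the specification.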